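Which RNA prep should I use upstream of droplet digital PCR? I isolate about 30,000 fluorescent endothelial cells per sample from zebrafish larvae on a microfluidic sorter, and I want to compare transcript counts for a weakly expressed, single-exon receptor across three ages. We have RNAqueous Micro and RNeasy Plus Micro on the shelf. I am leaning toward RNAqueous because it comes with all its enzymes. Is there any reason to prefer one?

Best answer: Choose RNeasy Plus Micro. Droplets count a genomic copy of your receptor just as they count cDNA, so carryover inflates the result. At low input, the gDNA Eliminator column alone removes nearly all DNA. The DNase bundled with RNAqueous can leave appreciably more, and some may survive a second digest. That ranking rests on limited evidence from whole embryos, so check it on your cells.

1. Sort straight into lysis buffer, adding no more than one buffer volume. Maximum cells equals buffer volume divided by measured volume per cell. Measure this on your sorter, and use more buffer if necessary.

2. At your real input, make about five extractions with the DNA removal step and five without.

3. Split every eluate. Treat one half with a heat-labile double-strand-specific DNase such as Heat&Run, which needs no cleanup.

4. Run ordinary qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. Assay both a reference gene, with primers that amplify genomic DNA, and a multicopy repeat. The repeat matters because its many copies expose residue that leaves the gene assay blank.

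5. Within each assay, estimate the fraction of DNA remaining as 2^(Cq untreated − Cq treated). A five-cycle delay means about 3% remains.

6. If only the repeat amplifies, and weakly, you have traces and further digestion is optional. If the gene also amplifies, add the digest and retest. With RNAqueous, plan on both digesting and retesting.

7. Check yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. Scores mostly reflect ribosomal RNA, so also assay both ends of one transcript in oligo-dT-primed cDNA. Look for Cq(5′) − Cq(3′) of about one cycle or less, depending on the assay.

Repeat the pilot if you change tissue or cell number, since larger inputs may saturate the column.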